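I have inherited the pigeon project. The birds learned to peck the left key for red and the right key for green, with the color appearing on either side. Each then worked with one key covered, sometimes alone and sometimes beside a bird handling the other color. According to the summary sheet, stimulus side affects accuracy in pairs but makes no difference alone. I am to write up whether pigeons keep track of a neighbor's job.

First I need each bird's peck rates for its own color and the other color. Two-choice training never taught them to hold back. A bird that always pecks scores 50% on balanced compatible and incompatible trials alike, forcing a zero difference. If both rates approach one, I will reward correct pecking and withholding with central stimuli, then retest both conditions, confirming that pecking stays selective. The supposedly social effect may then appear alone. Findings vary between labs, so I must see what these birds do before claiming anything.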